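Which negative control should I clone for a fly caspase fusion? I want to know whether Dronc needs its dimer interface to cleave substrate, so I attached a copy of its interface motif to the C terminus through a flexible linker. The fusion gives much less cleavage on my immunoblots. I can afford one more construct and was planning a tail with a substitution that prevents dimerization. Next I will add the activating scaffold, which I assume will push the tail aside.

Best answer: Scramble the motif, keeping its composition and linker but moving the contact residues out of register. Your substitution damages both partners in a homodimer. A mutant tail faces an intact site at high local concentration, so it can still inhibit completely. The scaffold may not displace it either, because whatever strengthens dimerization may also tighten tail binding.

Compare equal concentrations of unfused, native-tail and scrambled-tail Dronc, with and without scaffold. The block is specific where the native tail inhibits and the scramble matches unfused enzyme. Evidence for this approach comes from one protein, so check that match yourself.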